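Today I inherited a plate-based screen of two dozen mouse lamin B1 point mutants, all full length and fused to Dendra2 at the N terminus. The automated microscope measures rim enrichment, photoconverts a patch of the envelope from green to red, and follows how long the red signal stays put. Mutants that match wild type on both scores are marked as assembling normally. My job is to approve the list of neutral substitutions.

I can't approve it yet. Red signal could linger because the farnesyl anchor holds it there, and that same anchor could produce rim enrichment despite poor polymerization. Photoconversion inherits the weakness of photobleaching. I'll duplicate the entire panel, wild type included, with the CaaX cysteine switched to serine, then score each mutant against its own background's wild type at comparable expression in the same cells. Hits unique to the unanchored set would suggest masking. With only slim evidence from flies, that is my check on whether it happens in mouse.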